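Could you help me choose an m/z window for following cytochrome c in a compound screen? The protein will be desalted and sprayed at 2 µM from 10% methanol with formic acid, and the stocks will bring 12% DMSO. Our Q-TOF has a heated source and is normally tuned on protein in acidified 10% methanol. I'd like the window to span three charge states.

Salt adducts are the usual concern, but your desalting deals with those. I'm more interested in the solvent component that your tune never sees. Such a component can redistribute ions among peaks, in a direction that its physical properties don't reliably predict. A window borrowed from your tune could sit too low in m/z and waste signal.

Although DMSO evaporates slowly, it needn't supercharge. At about 5–15% it can reduce the charge even of acid-unfolded protein, by two or three near the top of that range, probably through compaction. Findings vary between labs, so test yours.

Expect an average charge of perhaps 14 to 15, then infuse protein in the actual 12% mixture with your final source settings. Record every charge state and keep the three neighbours with the greatest summed intensity. Convert with m/z = M/z + 1.007. If 14+ to 16+ win, a window of about 765–895 will cover them.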